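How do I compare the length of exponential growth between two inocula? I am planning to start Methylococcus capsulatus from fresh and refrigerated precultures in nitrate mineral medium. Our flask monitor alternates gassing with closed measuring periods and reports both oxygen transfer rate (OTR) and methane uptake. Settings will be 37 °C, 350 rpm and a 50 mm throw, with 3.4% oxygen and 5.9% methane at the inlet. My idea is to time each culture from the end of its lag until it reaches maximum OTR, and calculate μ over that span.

OTR curves from this organism on such oxygen-poor gas stop rising exponentially well before they reach their maximum. They bend over for roughly six to nine hours, so your span would overstate the exponential phase and understate μ.

Nobody has pinned down why. Falling headspace oxygen reduces the driving force for transfer and might produce the bend, or the cells might respire progressively more slowly as dissolved oxygen drops. You can proceed the same way in either case.

The main change is to choose your window on a plot of ln(OTR) against time. Find the first straight rise after the lag and note where the data fall away from it. From there until OTR flattens is a shoulder, which belongs in neither your duration nor your fit.

Then establish what stops the rise:

1. Give both inocula the same set of fills, such as 7, 13 and 19 mL. When comparing fills, slide the curves along the time axis until their exponential phases overlap, so that differing lags do not mislead you. With transfer limitation, bigger fills bend sooner and end up lower.

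2. Work out the oxygen ceiling, which is the transfer coefficient multiplied by the saturation concentration under your inlet gas. Put osmolality, speed, throw, flask diameter and fill into a shake-flask correlation. At your settings, plateaus should fall about 1–2 mmol/L/h short of its prediction.

3. Verify that methane uptake remains well below methane transfer capacity. If so, and the plateaus follow their oxygen ceilings, treat them as limited by oxygen transfer.

4. Should every fill bend identically, change the nitrate concentration and look for a shift. Nitrate shortage bends the curve earlier when there is less of it. Because the strain then fixes nitrogen and creeps up to the same plateau, neither final height nor roundness settles that question.

Compare your inocula using only the duration and slope of the first straight rise.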